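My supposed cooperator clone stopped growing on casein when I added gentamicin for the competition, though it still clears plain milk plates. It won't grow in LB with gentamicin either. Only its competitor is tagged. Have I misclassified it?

Probably not. Your clone is almost certainly just sensitive to gentamicin, since only its competitor carries the tag and, presumably, the resistance marker. Failure in LB with gentamicin shows that the problem isn't casein use, and clearing milk shows it still makes protease.

Rerun the competition without antibiotic, washing both precultures first so none carries over. At the start and end, plate dilutions on plain LB for the total and on LB with gentamicin for the tagged competitor (30 µg/ml is usual for P. aeruginosa). The difference gives your cooperator count. Subtraction gets noisy when cooperators are rare, so in that case patch 100 to 200 colonies from the plain plates onto gentamicin, or count halos on milk agar if the competitor makes none.

A chromosomal tag such as mini-Tn7 is stable without selection. If yours is on a plasmid, check retention in a competitor-only culture, because cells that lose it would be counted as cooperators. It's also worth competing the tagged strain against its untagged parent to measure any marker cost.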